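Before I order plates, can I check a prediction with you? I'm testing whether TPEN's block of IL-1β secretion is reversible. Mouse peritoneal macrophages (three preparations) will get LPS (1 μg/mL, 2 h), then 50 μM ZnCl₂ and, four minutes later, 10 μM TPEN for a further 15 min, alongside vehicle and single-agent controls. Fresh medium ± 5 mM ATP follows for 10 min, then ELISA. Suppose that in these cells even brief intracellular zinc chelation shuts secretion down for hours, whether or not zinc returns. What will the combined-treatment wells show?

TPEN works by crossing membranes as the free chelator and binding zinc one to one, with roughly femtomolar affinity. Once loaded, it can't take up any more. Your medium will already contain 50 μM zinc when the 10 μM TPEN arrives, so essentially all of it will be saturated on mixing, with about 40 μM zinc to spare. Serum proteins bind zinc far too weakly to prevent that. The cells therefore never experience zinc depletion, and the lasting shutdown is never triggered.

So the combined wells should release IL-1β with ATP at about the zinc-only level, probably close to vehicle, while TPEN alone stays blocked. Without ATP, everything should be low. That would look like reversal even though, on your supposition, the block can't be reversed for hours. You would only have prevented it.

To test reversibility, give TPEN alone for 15 minutes, wash, then add zinc before ATP, alongside time-matched wells without zinc. Under your assumption, both would stay blocked. Keep the zinc-first wells as a specificity control.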